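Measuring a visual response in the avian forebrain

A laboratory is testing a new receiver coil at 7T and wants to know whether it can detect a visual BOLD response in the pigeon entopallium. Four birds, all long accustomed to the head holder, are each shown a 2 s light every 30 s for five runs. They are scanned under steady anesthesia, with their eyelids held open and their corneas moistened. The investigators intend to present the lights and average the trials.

An averaged visual response depends on the light reaching the eye on every trial. Awake pigeons that are used to the scanner tend to close their eyes and doze during long dark intervals, which should dilute the average. Such birds are kept attentive by withholding water overnight and offering a sip with each light.

These birds, however, are anesthetized with their lids held open. They cannot shut out the stimulus, and they have no attention to sustain. Thirst would serve no purpose, and water at the beak could be aspirated. Passive presentation is correct.

Acquire single-shot fast spin-echo images, which tolerate the air cavities of the skull, with a 2 s repetition time and an effective echo time near 42 ms. Cover the eyes with saturation bands and mask them before motion correction. Locate the entopallium with the first run. Detrend its signal in the other four, and express each trial as 100 × (S − S0)/S0, where S0 is the signal in the preceding 2 s. Average the trials, and report the anesthetic, since it can alter both amplitude and timing.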